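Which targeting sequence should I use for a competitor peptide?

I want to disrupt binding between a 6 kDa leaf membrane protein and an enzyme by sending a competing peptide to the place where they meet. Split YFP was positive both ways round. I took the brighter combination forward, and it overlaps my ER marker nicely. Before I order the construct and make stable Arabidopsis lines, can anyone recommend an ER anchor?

Hold the order until you have mapped the dimmer combination too. Both YFP halves are bigger than your membrane protein, and either could obstruct its targeting and leave a bright complex at the ER. You could spend months sending a competitor to the wrong membrane.

Run both combinations against ER, mitochondrial and plastid markers, plus any other plausible site, with negative and single-color controls. Compare their marker overlap separately over three experiments. Then repeat with the small protein tagged at its other end, since swapping halves leaves the same terminus covered. Start at OD600 0.1 per strain, look after three days, and titrate to see whether any location depends on dose.

If everything points to the ER, choose your anchor, ideally after immunostaining the untagged protein. If another organelle appears, mutate the suspected targeting signal while tagging the opposite end. Losing that same organelle supports the idea that the original tag hid it, and your competitor may need to go there. Nobody has a good estimate of how often this occurs, but checking is quicker than remaking stable lines.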